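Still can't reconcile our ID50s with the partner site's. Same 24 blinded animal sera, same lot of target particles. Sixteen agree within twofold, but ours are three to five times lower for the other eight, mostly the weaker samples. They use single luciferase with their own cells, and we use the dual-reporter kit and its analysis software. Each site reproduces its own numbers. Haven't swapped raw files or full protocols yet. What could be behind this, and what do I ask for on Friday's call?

I'd suspect normalization first. Your software probably divides the target signal by the control reporter. That removes nonspecific inhibition that their single luciferase assay counts as neutralization, but makes your titers falsely low if serum inhibits only the control. Weak sera are affected most because their ID50s fall where serum is concentrated. Next likeliest are different curve-fitting rules, then serum handling or cells.

On Friday, ask for:

1. Raw well readings and plate maps for all 24 sera, including virus-only and cell-only wells, so both datasets can go through one analysis.
2. Their fitting rules, including constraints, extrapolation, and whether ID50 means 50% inhibition or the curve's midpoint. Incomplete curves are especially sensitive to these.
3. Each sample's species and their serum handling, including heat inactivation, starting dilution, and whether dilutions count the particle volume.
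4. Their cell line, receptor expression, particle input and incubation times, which can all shift sensitivity.
5. Any negative serum or unrelated pseudotype results.

Before the call, refit your data using only the target channel. If the eight rise to meet theirs and your control channel dips in those wells, normalization explains the gap. To learn whose titers are right, test those sera against a different control envelope. If they are ferret sera and your control is VSV-G, which they can inhibit nonspecifically even after heating, try RdPro, a modified RD114 envelope. If the second control stays flat and negative sera spare the target, use the target-only titers.

If only a shared fitting method closes the gap, adopt that method. If neither refit does, exchange cells and rerun the eight with a few concordant sera and a shared positive. Avoid a blanket conversion factor, since sixteen already agree.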